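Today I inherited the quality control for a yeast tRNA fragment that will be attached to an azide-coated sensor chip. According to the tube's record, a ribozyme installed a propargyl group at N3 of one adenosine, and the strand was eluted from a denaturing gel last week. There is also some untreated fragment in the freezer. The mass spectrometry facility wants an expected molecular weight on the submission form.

My instinct is to add 38.02 Da, but this N3 adduct has been through a gel. Water opens the ring, giving +56.03, and the formamide then deformylates. I will therefore enter parent plus 28.03 Da and list the other two as possibilities. I will also submit untreated RNA and a fresh crude reaction, which should read +38. The pathway is inferred, so I want to see that 10 Da drop myself. The lighter product should still couple to the chip, which I will check by copper-catalysed biotin azide click and gel shift.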